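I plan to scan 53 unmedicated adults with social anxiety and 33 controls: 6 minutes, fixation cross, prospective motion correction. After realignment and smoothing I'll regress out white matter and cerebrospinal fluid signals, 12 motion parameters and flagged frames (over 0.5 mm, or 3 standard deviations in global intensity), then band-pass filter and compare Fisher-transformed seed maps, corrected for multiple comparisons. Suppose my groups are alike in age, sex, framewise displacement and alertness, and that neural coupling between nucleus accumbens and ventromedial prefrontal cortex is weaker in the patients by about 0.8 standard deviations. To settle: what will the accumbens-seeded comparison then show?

Your comparison depends on how faithfully the BOLD correlations carry the neural difference, so I'd first ask whether anything could erase or reverse it. Motion and drowsiness are the usual candidates, but your groups are alike in both, and you correct for motion during and after acquisition. Anxious participants might breathe differently, although white matter and cerebrospinal fluid regression removes part of that, and the remainder would have to raise this particular correlation substantially to cancel your effect. That seems unlikely. You also aren't regressing the global signal, which can redistribute group differences.

Both regions lie near air-filled sinuses and lose some signal. Nothing here suggests that the loss would differ between groups, so it should weaken both groups' correlations without changing their order. Only severe dropout would hide the effect altogether, and you can see that in the coverage maps.

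The more substantial limit is measurement noise. With 53 and 33 people, an observed difference of 0.8 standard deviations gives an expected t of about 3.6. Six minutes estimates each person's connectivity imperfectly, however. If reliability is roughly 0.5 to 0.7, a neural difference of 0.8 becomes a measured one of roughly 0.55 to 0.65, with t around 2.5 to 3. That gives roughly 70 to 85 percent power for a single predefined regional test, and considerably less after whole-brain correction.

You should therefore expect lower accumbens to ventromedial prefrontal Fisher z in the patients, reflecting the real difference at a somewhat reduced size. It will probably be significant in a predefined ventromedial prefrontal region, so I'd make that the primary test. A spatially broad effect may also survive whole-brain cluster correction, but strict voxelwise correction will more likely miss it, and that would not contradict the weaker coupling.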